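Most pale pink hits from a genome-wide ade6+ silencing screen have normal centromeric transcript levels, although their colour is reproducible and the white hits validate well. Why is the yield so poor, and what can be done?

Most likely, your pale hits alter pigment rather than silencing. Redness also depends on purine synthesis, glutathione, vacuolar transport and growth, so many deletions lighten it reproducibly, whereas pure white usually takes strong derepression. Growth without adenine is usually a better guide to partial defects.

There are three possibilities to separate:

- Pigment mutants stay pale in an ade6-M210 strain without the reporter. Cross the deletions into that background and discard those that do.
- Weak or reporter-specific silencing defects can leave dg/dh transcripts normal, because RNAi still degrades them or only spreading into the reporter is affected. Measure ade6+ RNA itself, using an assay that distinguishes it from the endogenous allele.
- The background may differ, since ade6-M216 is pinker than M210 and can segregate in library crosses. Check the allele and compare fresh isolates.

I'd rebuild the shortlist by pinning the whole reporter library in quadruplicate on PMG without adenine for about five days at 32°C, alongside the parent, clr4Δ and a mild mutant such as sir2Δ. Real derepression should improve growth, while pigment mutants gain nothing. Take strong and intermediate growers whatever their colour, and skip those barely above the parent. The cutoff may vary with insertion site, so check that it captures mild known silencing mutants.

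Verify the deletions by PCR and retest with centromeric ura4+ on 5-FOA and without uracil, then reserve RT-qPCR and H3K9me2 ChIP for those that pass. Growth can miss weak defects too, so if you need those, rescreen in a sensitised background where weak effects become large.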